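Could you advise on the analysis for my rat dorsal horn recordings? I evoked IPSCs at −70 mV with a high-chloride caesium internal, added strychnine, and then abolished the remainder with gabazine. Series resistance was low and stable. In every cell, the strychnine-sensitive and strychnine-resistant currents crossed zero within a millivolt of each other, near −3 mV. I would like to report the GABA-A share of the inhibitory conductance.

Your currents at −70 mV will give you that share directly. Such a comparison misleads when GABA-A and glycine responses reverse at different voltages, especially if the holding potential sits near one reversal and hides that component. You would then need slopes from separate current-voltage curves. Reports of such gaps are mixed, and the check is to measure both reversals in each cell, which you have done. Both components have about 67 mV of driving force, so it cancels.

1. Average the sweeps in each condition and subtract the prestimulus baseline.
2. Measure mean current over the same window throughout, for example 4–20 ms after the stimulus.
3. Take the response in strychnine as I_GABA, since gabazine abolished it.
4. Subtract that from control to get I_gly.
5. Calculate I_GABA/(I_GABA + I_gly) for each cell, then summarize across cells.

Here that fraction equals the conductance fraction seen from the soma. Give the stimulus and window alongside it, because the two responses can decay at different rates. You need no further recordings.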